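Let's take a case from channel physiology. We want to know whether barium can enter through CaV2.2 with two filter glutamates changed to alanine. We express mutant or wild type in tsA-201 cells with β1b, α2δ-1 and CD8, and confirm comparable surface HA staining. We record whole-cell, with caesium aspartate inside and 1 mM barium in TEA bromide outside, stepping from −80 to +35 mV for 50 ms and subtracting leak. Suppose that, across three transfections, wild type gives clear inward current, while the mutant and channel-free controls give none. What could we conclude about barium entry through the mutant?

The amplifier reports net charge movement, so I need to ask what else could cross this pore while barium is entering. In wild type, the four filter glutamates bind divalent ions tightly, which largely excludes monovalent ions. Inward current is then a fair measure of barium entry. Removing two glutamates should greatly weaken that binding, so I can't assume the mutant still excludes caesium.

How much could that matter? I have presumably more than 100 mM caesium inside, only 1 mM barium outside, and external TEA that carries little or no current. At +35 mV, caesium is driven strongly outward. With roughly a hundredfold excess of caesium, a pore that had lost much of its selectivity would reverse well below my test voltage. Barium could then enter while the net current was zero or outward. This is a likely consequence of the mutation, and leak subtraction wouldn't separate two fluxes through the same gated pore.

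I'd look at the traces for outward current above that in channel-free cells, which would show that the mutant conducts. A completely flat trace would fit a dead channel, but also one near reversal or one carrying too little barium to resolve. The HA staining argues against failed trafficking, but doesn't tell me whether the channel opens or what passes through it.

So I can conclude only that the mutant gives no detectable net inward current at +35 mV in these solutions. I cannot conclude that barium fails to enter. To find out, I'd replace internal caesium with a large cation such as NMDG, record a full current-voltage relation with tail currents, and compare zero, 1 and 10 mM or higher barium. Inward current that grows with barium and is blocked by ω-conotoxin GVIA would support entry, as would a depolarisation-evoked fura-2 barium signal in calcium-free solution that is absent from controls.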